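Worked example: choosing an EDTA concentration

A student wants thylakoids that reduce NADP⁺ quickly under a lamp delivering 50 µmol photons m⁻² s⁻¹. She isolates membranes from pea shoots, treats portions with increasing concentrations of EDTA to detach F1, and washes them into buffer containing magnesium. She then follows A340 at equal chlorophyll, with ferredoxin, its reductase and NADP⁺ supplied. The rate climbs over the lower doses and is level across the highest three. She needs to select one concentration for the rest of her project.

The natural first choice is the lowest dose that reliably reaches the plateau, and here that choice is sound.

Such a curve can mislead when the membranes come from cyanobacteria. In that case, EDTA detaches the light-harvesting phycobilisomes together with F1. Under weak illumination, poorer light capture offsets much of the benefit of releasing the proton gradient, and purified phycobilisomes must be added back before doses are compared.

These membranes, however, come from peas. Plants have no phycobilisomes, and their chlorophyll-binding antennae are embedded in the membrane, where they remain during an EDTA wash. There is nothing to add back, and equal chlorophyll is a reasonable basis for comparison.

The student should subtract each dark slope, convert to NADPH using 6.22 mM⁻¹ cm⁻¹ and the path length, and divide by the chlorophyll concentration. She can then take the smallest dose on the level part of the curve. As a routine check, she can add the uncoupler FCCP to that preparation. Little further stimulation means that uncoupling is essentially complete.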